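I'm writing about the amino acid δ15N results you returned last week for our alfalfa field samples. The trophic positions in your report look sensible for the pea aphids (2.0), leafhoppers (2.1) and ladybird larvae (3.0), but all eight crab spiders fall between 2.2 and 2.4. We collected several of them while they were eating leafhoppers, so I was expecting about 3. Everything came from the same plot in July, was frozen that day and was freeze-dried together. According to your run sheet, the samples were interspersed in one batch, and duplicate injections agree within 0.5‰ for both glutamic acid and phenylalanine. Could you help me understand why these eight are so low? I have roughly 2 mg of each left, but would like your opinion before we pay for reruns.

The measurements are probably sound and the standard equation underestimates your spiders, so I wouldn't pay for straight reruns. It assumes that glutamic acid gains 7.6‰ relative to phenylalanine at each trophic step. Spiders appear to add only about 1.9‰, possibly because they digest externally and turn waste nitrogen into guanine, so they read about 0.75 too low. The shortfall is about ten times the difference between duplicates, and the ladybirds argue against a batch problem.

The fix is to count the spider's own step separately, keeping 7.6 for the steps below it. For a C3 crop such as alfalfa, TP = 2 + (Glu − Phe + 8.4 − 1.9)/7.6. That puts your eight at about 3.0 to 3.2, which fits a leafhopper diet. The insect values stay as they are.

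The quickest check is to compare the two amino acids separately. If the spiders' phenylalanine matches the leafhoppers' and their glutamic acid is barely higher, that supports weak enrichment. If their glutamic acid matches the ladybirds' but their phenylalanine is 5 or 6‰ higher, suspect an interfering peak, which duplicate injections would simply reproduce. We should then review the chromatograms for shoulders on both peaks, and check anything doubtful by GC-MS before cleaning up and rerunning it.

Diet could also contribute. Crab spiders take flower visitors that developed on other plants, whose starting offset between the two amino acids may differ from alfalfa's. That is less likely to shift all eight so uniformly, but if phenylalanine differs and the peaks are clean, I would analyse some bees and flies from the plot.

Keep the remaining material dry and frozen. For an independent check, spend about 0.5 mg from three or four spiders on bulk δ15N, alongside leafhoppers and ladybirds. It is cheap, and values near the ladybirds' would support ordinary predation.

Report the recalculated positions with the equation, raw values and your feeding observations. The 1.9 is approximate, so carry a standard deviation of about 1.4‰ on it. If you need a firmer value for your species, rear juveniles on one prey type through several moults and analyse both spiders and prey. Tuning the factor to make these eight equal 3 would be circular.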